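On a blot of the enzyme PTEN, the unoxidized band can fade after S-nitrosocysteine treatment without a matching oxidized band appearing. A common antibody sees this product poorly, probably because oxidation conceals its recognition site. The band ratio consequently understates oxidation.

Cell biologists meet a related problem when using antithrombin to detect 3-O-sulfate groups on heparan sulfate, a surface carbohydrate. It binds only particular arrangements, so cells that no longer stain can retain most of these groups. Neither probe covers the whole family being measured.

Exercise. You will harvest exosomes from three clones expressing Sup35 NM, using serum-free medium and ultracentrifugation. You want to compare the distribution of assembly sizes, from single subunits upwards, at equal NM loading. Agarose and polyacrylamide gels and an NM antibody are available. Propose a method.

Solution. A distribution spans many forms, and any that the method misses will seem scarce. The customary choice, semi-denaturing agarose electrophoresis (SDD-AGE), preserves only SDS-resistant assemblies and separates small ones badly. Oligomers would be overlooked like the unstained sugar motifs, although here the weakness lies in preparation and separation.

Because exosomes with similar SDD-AGE profiles can have very different oligomer contents, cross-link before adding detergent. Mix 10 µL of vesicles in PBS with 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%. After 15 minutes at 37°C, quench with Tris, run SDS-PAGE and blot. Compare monomer, discrete oligomers and larger material against exosomes containing only soluble NM, which can produce a smear absent from their lysate.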